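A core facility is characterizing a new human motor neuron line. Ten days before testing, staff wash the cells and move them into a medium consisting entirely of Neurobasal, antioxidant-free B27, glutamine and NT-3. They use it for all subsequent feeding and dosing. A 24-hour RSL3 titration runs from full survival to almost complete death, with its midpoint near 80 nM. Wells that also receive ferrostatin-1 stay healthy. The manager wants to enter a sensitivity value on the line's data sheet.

**1. When can culture medium make such a value misleading?**

Trouble can arise when β-mercaptoethanol is present during treatment, whether added deliberately or carried over. It can make neurons appear resistant to RSL3 even though the drug acts downstream of cysteine uptake, and antioxidant-free B27 does not prevent this. The effect has not been consistent across laboratories, so users of such media should check it with parallel curves that include and omit the thiol.

**2. Does that concern apply to these cultures?**

It does not. The full ingredient list includes no thiol additive, and the cells were washed out of their previous medium ten days before dosing. The existing curve can be read at face value, with no extra comparison of media.

**3. What belongs on the data sheet?**

The manager should fit the blank-corrected, vehicle-normalized readings and report the EC50 of about 80 nM with its uncertainty. The entry should give the medium, density, cell age, exposure time and number of differentiations, and note that ferrostatin-1 rescue supports ferroptotic death.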